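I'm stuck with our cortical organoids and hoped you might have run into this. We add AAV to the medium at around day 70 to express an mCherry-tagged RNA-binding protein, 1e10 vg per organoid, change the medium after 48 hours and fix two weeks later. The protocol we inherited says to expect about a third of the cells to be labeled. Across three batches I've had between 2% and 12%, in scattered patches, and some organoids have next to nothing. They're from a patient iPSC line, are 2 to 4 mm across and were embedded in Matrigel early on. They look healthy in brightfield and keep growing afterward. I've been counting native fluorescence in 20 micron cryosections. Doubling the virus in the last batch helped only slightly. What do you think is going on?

Most likely the virus isn't getting in. AAV in the medium mainly reaches the outer cell layers, and residual Matrigel blocks it unevenly, which explains both the patches and the small gain from doubling. The inherited figure may describe smaller organoids or just the rim.

First, stain existing sections with anti-RFP and plot labeling against depth, excluding any necrotic core.

- If labeling is confined to surface patches, access is the problem. Remove Matrigel with cold Cell Recovery Solution for 20 to 30 minutes, then infect in about 100 to 200 µl for four to six hours before topping up.
- If the antibody reveals many more cells, you're undercounting a dim fusion. Stain routinely and wait three to four weeks.
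- If even exposed surfaces are negative, suspect the capsid, promoter or lot. Compare a CAG reporter in your capsid and in AAV-DJ.
- If a matched mCherry-only vector works much better, the fusion may be unstable or toxic. Check cleaved caspase-3 around day five, and try a weaker promoter if it is raised.

Next batch, I'd compare your current method with Matrigel removal and with 300 to 500 µm slices, using four organoids each at the original dose. Slicing is your best chance of reaching a third. If they must stay intact, microinject at several sites.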